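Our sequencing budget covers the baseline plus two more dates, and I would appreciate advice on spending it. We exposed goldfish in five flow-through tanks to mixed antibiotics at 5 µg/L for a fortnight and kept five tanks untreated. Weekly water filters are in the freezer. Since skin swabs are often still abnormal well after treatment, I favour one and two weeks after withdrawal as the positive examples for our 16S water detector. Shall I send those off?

A detector trained on those dates could end up calling normal water disturbed. Water can lose its shift within one clean week while skin stays changed. Sequence all tanks from the final dosing day first, since low doses may need the whole fortnight to show. Then add baseline and one washout date. Within training tanks, assign positives only where Bray–Curtis distances to same-day controls exceed both control-to-control and baseline distances. Provisionally mark washout water "no detectable disturbance". The evidence on fading is limited, and that third date lets you check it.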